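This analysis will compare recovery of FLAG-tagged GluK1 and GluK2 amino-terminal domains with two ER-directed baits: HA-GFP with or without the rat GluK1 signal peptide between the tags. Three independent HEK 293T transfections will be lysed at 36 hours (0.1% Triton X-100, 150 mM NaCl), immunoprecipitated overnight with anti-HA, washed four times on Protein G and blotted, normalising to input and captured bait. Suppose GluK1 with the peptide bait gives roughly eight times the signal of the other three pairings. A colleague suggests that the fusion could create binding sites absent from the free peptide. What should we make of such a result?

The reading rests on the pattern across all four pairings. If HA, GFP or the beads were capturing GluK1, it would also come down with the bait lacking the peptide. If the hydrophobic insert simply made the bait sticky, it should also recover more GluK2, which has the same fold and a closely related sequence. Normalising to input and captured bait accounts for differences in expression and precipitation.

Could the fusion itself have created the site? The new sequence amounts to a few residues spanning each junction, and a short extension is unlikely to remodel the stable GFP barrel. To explain the result, a junction would have to form, by chance, a surface that holds through four washes, distinguishes two close relatives, and happens to prefer the very receptor from which the peptide came. Nothing here points to that coincidence, and recognition of the peptide explains the same pattern far more simply. The suggestion therefore does not change our interpretation.

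A roughly eightfold enrichment, consistent across the three transfections, will be taken as good evidence that the GluK1 signal peptide associates selectively with the GluK1 amino-terminal domain, in preference to that of GluK2, even when peptide and domain are expressed on separate proteins.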